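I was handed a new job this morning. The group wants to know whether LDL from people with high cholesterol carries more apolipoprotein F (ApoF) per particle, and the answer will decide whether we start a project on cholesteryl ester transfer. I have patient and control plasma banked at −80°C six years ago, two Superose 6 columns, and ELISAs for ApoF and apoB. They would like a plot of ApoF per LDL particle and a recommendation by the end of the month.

A quick ratio from the LDL fractions would put both groups near zero, and I might recommend dropping a sound project. Over years in the freezer, most of LDL's ApoF comes off and runs at about 96 kDa. The HDL-associated pool at 470 kDa seems to stay put, so I can assign the new peak to LDL. Getting that numerator right matters more than anything else here.

1. I'll match the groups for storage time. If I have to pool donors, I'll combine those with similar lipids and count each pool once.
2. I'll measure lipids before filtering at 0.45 µm, since the filter can take out up to half the triglyceride.
3. I'll run 250–500 µL through the columns in tandem and collect 1 mL fractions.
4. I'll find LDL by cholesterol and the 96 kDa region with size standards. I need ApoF readings on every fraction from ahead of LDL until after albumin.
5. I'll split the three ApoF peaks at the valleys and total concentration times volume in each. Together they should recover about 90% or more of the ApoF in the unfractionated plasma.
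6. **I'll add the 96 kDa amount to the LDL amount**, leaving out the 470 kDa peak. Dividing by the volume loaded gives a plasma concentration, which should be roughly 1 µg/mL with normal lipids.
7. For the plot, I'll divide the summed ApoF by apoB across the whole LDL peak, both in moles. The released protein came from all the LDL, so using only the central fractions' apoB would exaggerate the ratio.

I should flag donors with high triglycerides, who may show nothing even after summing. Support for this approach is thin and comes from one laboratory, so I'll also run fresh plasma, where the 96 kDa peak should be missing. A fixed correction factor isn't justified. My recommendation will rest on the group comparison, with the values described as reconstructed, because I can't claim exact recovery for any one donor.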